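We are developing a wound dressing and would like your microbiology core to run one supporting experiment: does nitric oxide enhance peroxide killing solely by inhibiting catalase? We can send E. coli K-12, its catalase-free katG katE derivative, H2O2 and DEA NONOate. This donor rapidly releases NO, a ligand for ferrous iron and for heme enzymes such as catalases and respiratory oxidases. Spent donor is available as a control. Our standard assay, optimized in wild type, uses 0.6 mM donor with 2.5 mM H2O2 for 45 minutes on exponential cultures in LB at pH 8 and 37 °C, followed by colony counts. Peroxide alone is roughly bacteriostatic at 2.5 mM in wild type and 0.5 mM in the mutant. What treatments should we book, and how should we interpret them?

The natural test is to ask whether NO still enhances killing when there is no catalase to inhibit. Using 2.5 mM peroxide in the mutant could kill nearly everything and conceal any enhancement, but your 0.5 mM bacteriostatic dose solves that. Donor breakdown products could also affect survival, but spent donor covers them.

Suppose, then, that 0.6 mM donor adds no killing to 0.5 mM peroxide in the mutant. Could that happen even if NO has a second target? I think it could. Peroxide kills largely by reacting with ferrous iron to damage DNA. By blocking respiratory oxidases, NO can build up reducing power that regenerates this iron, promoting killing. By binding the iron, however, it can also suppress the same chemistry.

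Your donor dose was optimized against 2.5 mM peroxide. Keeping it while lowering peroxide raises the donor-to-peroxide ratio fivefold, which might let protection cancel enhancement. That would look exactly like catalase being the sole target, and spent donor would not expose it. Because oxidases respond to low NO concentrations, less donor might preserve enhancement while easing protection. The donor is also short-lived, so protection could fade and killing appear late.

I would therefore book the mutant at 0.5 mM peroxide with 0, 0.02, 0.06, 0.12 and 0.6 mM donor, where 0.12 mM preserves your original ratio. Take counts at 0, 15, 45 and 90 minutes. Run wild type under your standard conditions alongside, with untreated, peroxide-only, donor-only and spent-donor-plus-peroxide groups for both strains, in three independent cultures.

If any fresh donor dose reproducibly kills the mutant beyond the separate effects of the two agents, catalase inhibition is not the whole mechanism, although this would not identify the other target. If none does while wild type responds normally, catalase inhibition is supported as the main explanation under these conditions, without being proved the only one.

Masking is a risk rather than a certainty, but I am confident that a negative result at 0.6 mM alone could not answer your question, so book the donor series.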